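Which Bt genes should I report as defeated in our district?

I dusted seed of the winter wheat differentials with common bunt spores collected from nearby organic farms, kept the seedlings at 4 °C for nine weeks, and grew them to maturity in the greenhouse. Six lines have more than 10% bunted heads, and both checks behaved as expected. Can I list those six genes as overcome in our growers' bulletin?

Not yet. The 10% cutoff belongs to field trials. Long, constant chilling followed by indoor growth can push field-effective genes past it while the checks look normal, so half or more of your failures might hold outdoors.

Sow all the differentials outside in autumn with the same spores, using at least two randomized blocks in each of two seasons. Report a gene as overcome only if 100 × bunted heads / total heads repeatedly exceeds 10 there. Until then, call it unconfirmed. Evidence on which genes shift is thin, so compare your indoor and outdoor verdicts line by line.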